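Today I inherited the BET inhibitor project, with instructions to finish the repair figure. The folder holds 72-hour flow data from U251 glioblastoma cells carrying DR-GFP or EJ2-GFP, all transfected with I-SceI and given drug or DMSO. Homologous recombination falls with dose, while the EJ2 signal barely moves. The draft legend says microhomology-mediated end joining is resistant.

I can't write that yet, because every well received nuclease. If the drug produces GFP by itself, it could be filling the gap left by lost repair. BET inhibition can do this in EJ2-GFP cells, though the evidence is narrow and the cause unknown. More replicates wouldn't expose it.

So I'll first run both lines with and without I-SceI, using DMSO and each dose for 72 hours. Steady background would let me keep the comparison. A rise that matters beside the induced signal means I mark it confounded. I can't trust subtraction, since the signals might interact.

In that case, I'll pretreat for two hours and transfect non-replicating reporters cut in vitro, with intact versions in parallel for every treatment. At 24 hours I'll measure fluorescence and check for cell cycle shifts. F is positive count times mean intensity, divided by that product for my transfection marker. I'll compare 100 × F(cut)/F(intact) across treatments.

My legend must also acknowledge the shorter exposure and the absence of native chromatin and replication.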